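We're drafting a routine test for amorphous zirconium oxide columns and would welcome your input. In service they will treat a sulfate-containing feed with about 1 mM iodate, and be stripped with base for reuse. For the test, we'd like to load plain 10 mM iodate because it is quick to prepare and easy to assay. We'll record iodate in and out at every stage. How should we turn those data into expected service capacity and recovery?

Take both figures from the service feed. Plain 10 mM iodate gives far greater uptake, and NaOH leaves around a tenth to a fifth of it behind. Your kind of feed usually strips fully. To see whether the quick test has any predictive use, run it alongside.

Pack four matched 0.2 g columns, two per solution. Feed each until outlet iodate stabilizes at the inlet concentration, flush with about 15 mL of deionized water, and collect 0.1 M NaOH eluate until release is negligible. Subtract effluent and flush iodate from the input to get uptake. Eluted iodate over uptake is recovery.

Regenerate all four identically by washing, passing 0.1 M HCl until the outlet reaches inlet pH, and rinsing briefly. Continue for about four cycles. Compare first and later cycles separately, because fresh sorbent can fall short even with sulfate and produce a misleading early match.

The comparison won't explain any difference. If recoveries agree within a few percentage points throughout, keep the quick test for predicting recovery only. Otherwise, use the service-feed recovery. Either way, size your columns from service-feed capacity.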